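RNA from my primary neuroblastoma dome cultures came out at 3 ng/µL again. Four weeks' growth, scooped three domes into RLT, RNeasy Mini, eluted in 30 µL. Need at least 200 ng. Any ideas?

My best bet is that you have few cells in a lot of gel, and the gel is diluting the RLT and hindering the column. You have about 90 ng, so you only need two to three times more. If that figure came from a NanoDrop, recheck it with Qubit RNA HS first, because 3 ng/µL is too low to read reliably.

For the next prep, I'd do this:

1. Photograph the domes and pool six if you can. Allowing a few picograms of RNA per cell, aim for at least 100,000 cells. Collect any floating spheres too, as neuroblastoma can leave the dome and be lost at feeds.

2. Remove the gel with about 1 mL of cold Cell Recovery Solution per three domes for 30 minutes on ice, using BSA-coated tips and tubes. Spin at 400 g for five minutes at 4 °C, wash once in cold PBS and remove all the liquid.

3. Lyse in 350 µL RLT with 1% beta-mercaptoethanol, then vortex for a minute and use a QIAshredder. Lyse any tumour cells attached to the plastic with the same buffer.

4. Switch to RNeasy Micro with on-column DNase and elute in 14 µL. If you stay with Mini, let the water sit for five minutes and pass the eluate through twice. A smaller volume mainly raises concentration, so judge by total nanograms.

To find the cause quickly, count a dissociated sister dome and extract 100,000 cells from any cell line alongside your sample. That control should give roughly 0.5 to 2 µg. If it doesn't, check that ethanol went into both the lysate and the RPE. If it does and your count is low, you need more domes or denser seeding, since primary neuroblastoma often expands very little in four weeks.

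If the count is good but yield stays poor, lyse the domes directly in 1 mL TRIzol and column-purify the aqueous phase. Keep your existing eluates, as 90 ng is enough for most qPCR or low-input RNA-seq.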